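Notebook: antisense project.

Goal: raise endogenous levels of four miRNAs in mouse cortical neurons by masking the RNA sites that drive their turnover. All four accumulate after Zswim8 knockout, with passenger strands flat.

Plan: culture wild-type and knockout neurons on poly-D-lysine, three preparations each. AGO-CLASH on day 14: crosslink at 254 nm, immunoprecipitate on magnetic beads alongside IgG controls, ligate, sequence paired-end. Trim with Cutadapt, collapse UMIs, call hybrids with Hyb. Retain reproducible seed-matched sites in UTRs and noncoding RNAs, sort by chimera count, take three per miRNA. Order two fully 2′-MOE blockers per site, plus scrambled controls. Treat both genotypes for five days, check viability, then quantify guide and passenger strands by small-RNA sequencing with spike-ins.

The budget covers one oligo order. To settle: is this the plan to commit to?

What does a chimera count actually measure? It reflects how often a miRNA and a target were caught together in AGO and ligated, so it rises with target abundance, occupancy and ligation efficiency. It does not tell us whether that target destroys the miRNA, though findings on its value as a predictor vary from lab to lab. If our libraries contained no turnover sites at all, we would still get three reproducible, seed-matched winners for each miRNA.

The premise itself looks sound. Guides rising while passengers stay flat argues against increased transcription or processing and points to ZSWIM8-dependent decay. However, the triggers are probably one or a few sites among hundreds of ordinary targets. They typically combine a seed match with extensive pairing to the miRNA's 3′ end, separated by a central mismatch or bulge. Their complexes should also persist when ZSWIM8 is absent. Sorting by count uses neither clue, so we could spend our only order masking abundant sites that have no effect on turnover.

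The downstream steps worry me less. Fully 2′-MOE oligos do not recruit RNase H, so they suit masking. Two blockers per site, scrambled controls and viability checks address off-target effects and toxicity. Spike-ins guard against shifts in library composition, and a true hit should raise the guide alone in wild-type neurons, with no further rise in the knockout. Those controls would expose a poor shortlist, but only after the money was spent.

I would commit after one change, which is to replace the ranking before ordering. We should prioritise sites with strong 3′ pairing and central mismatches whose chimeras are enriched in knockout over wild type. We calculate that enrichment as a share of each miRNA's total chimeras, so its overall accumulation does not flatter every target, and use raw counts only as a detection threshold. I am confident the original ranking carries a high risk of missing the triggers, and moderately confident the revised one will find them for at least some of the four.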